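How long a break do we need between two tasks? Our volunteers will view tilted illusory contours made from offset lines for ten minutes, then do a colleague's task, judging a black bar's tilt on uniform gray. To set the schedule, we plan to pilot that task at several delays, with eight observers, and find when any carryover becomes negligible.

Your surroundings change between adaptation and test. That can shrink an aftereffect, possibly because adaptation is tied to its context. Going from inducing lines to gray can thus hide transfer even at equal mean luminance, so anyone asking whether the two contour types share a mechanism should test among similar lines without offsets.

But the shrinkage misleads only if you generalise beyond the gray display, and that display is exactly what your volunteers will see. Any weakening in the pilot will also apply in the real session.

Run the pilot on gray as planned. Measure each observer's unadapted subjective vertical, readapt before each delay, and counterbalance the delays. Choose the shortest break at which the confidence interval for the shift lies within your colleague's tolerance.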